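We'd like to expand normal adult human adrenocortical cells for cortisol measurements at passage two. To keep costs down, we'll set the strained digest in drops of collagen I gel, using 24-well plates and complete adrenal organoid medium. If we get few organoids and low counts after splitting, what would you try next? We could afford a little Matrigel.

Either gel would pin down cells that have limited ability to multiply. Embedding suits a founder cell that makes an organoid from its own descendants, but it probably hinders construction from many existing cells.

Your cells take the latter route. In Matrigel they grow adherently, and most are lost at passaging, so buying it could waste your next specimen. I suspect that collagen poses the same problem, although that isn't established.

Try leaving the matrix out, so that the cells can aggregate freely. Make the wells non-adhesive with 1.6% Pluronic F-127 for two hours, wash twice with PBS, and seed around 30,000 cells in medium alone. Save the aggregates when feeding every third day. Such cultures expand to about passage three. To settle the collagen question, embed a spare aliquot and compare recovery after passaging.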